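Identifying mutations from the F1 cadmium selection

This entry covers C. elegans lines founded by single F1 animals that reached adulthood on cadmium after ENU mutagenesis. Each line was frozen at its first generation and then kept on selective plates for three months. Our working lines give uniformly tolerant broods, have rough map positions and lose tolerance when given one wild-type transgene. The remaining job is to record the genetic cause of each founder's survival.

These founders were selected as heterozygotes, yet rescue points to recessive defects. A founder may have needed two heterozygous mutations in one pathway, an interaction called nonallelic noncomplementation. Its frequency is unknown, so check each line.

1. Sequence the first-generation, unbackcrossed freeze and the parent. Three months is enough to fix a mutation that suffices when homozygous and purge a partner in an essential gene, so uniform broods cannot establish the founding genotype.
2. Retain heterozygous as well as homozygous coding and splice variants, without a tight window around 0.5. A lethal partner cannot become fixed and may already be declining.
3. Test every mapped candidate by RNAi in wild type on cadmium. Stopping at the rescuing gene would miss a partner, although a negative knockdown excludes nothing.
4. Rebuild the leading allele and test both zygosities. If one copy reproduces the founder's tolerance, no partner is needed.
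5. Otherwise, compare double heterozygotes with both singles at the screening concentration. Survival of only the double supports the interaction. Plate many animals, because survivors may be scarce.
6. Balance lethal or sterile partners and genotype each thaw, since they can be lost again.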